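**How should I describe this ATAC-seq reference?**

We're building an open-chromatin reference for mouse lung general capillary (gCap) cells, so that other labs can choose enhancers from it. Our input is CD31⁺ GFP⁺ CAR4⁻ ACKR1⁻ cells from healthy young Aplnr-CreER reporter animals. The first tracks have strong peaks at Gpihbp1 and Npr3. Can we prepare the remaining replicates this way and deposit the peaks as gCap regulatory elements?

People commonly trust the reporter and confirm a few capillary genes, but labeled venules express Gpihbp1 and Npr3 as well. Your CAR4 and ACKR1 exclusions mainly target cells without GFP. Most labeled cells are gCap, though histology puts around 4% in veins and arteries, large ones among them. The smallest vessels may go uncounted, and actual sort purity is unknown. Some weak peaks could therefore be arterial or venous enhancers.

Call the existing tracks "gCap-enriched Aplnr-lineage endothelium." Because users will pick individual peaks, I'd also refine the sort.

Within live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets, try keeping CD157⁻ Kit-high cells, using fluorescence-minus-one controls for the cutoffs. You must validate this panel yourself. Extract RNA from the starting, kept and rejected populations, and look for retained Aplnr with loss of venous Slc6a2 and Amigo2 and arterial Gja5. Make the gates stricter until depletion stalls or you can't spare more nuclei.

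If that fails, keep the broader name or use single-cell profiling to pick out the gCap cells.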